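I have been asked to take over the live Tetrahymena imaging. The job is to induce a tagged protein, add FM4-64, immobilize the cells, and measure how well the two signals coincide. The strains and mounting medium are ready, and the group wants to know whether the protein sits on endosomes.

My instinct is to photograph anything still and healthy-looking, but that assumes the stained structures are endosomes. Mounted Tetrahymena can form what look like multivesicular phagosomes, and those gather dye too. Old slides are worse, particularly with polyethylene oxide, so I will need plenty of fresh ones.

I will settle my cutoff first, switch off the protein display, and focus through the dye signal looking for big bodies with vesicles inside. Only cells with few or none get imaged and measured. I don't know how large the effect is, so I will track rejections and overlap against minutes mounted.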